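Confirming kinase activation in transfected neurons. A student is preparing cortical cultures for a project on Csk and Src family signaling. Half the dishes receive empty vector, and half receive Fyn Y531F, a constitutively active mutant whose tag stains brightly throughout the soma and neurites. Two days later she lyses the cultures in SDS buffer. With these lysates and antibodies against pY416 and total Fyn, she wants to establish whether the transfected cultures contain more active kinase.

Blot the whole lysates for pY416. Load equal protein within the linear range, correct each band against a total protein stain, and compare mutant with vector across independent preparations. Show total Fyn alongside, since the added kinase contributes to the increase and any claim about activation per molecule must allow for it.

Whole lysates can mislead when only a small part of the kinase population responds. Csk knockdown in cortical neurons is such a case. It releases kinase near the plasma membrane, and unaffected internal kinase probably dilutes the change. There it helps to biotinylate the cell surface and compare pY416 in a streptavidin pull-down with that in its input.

This student's mutant, however, lacks the inhibitory tyrosine on which Csk acts, and it is abundant throughout the cell. The increase is therefore widespread, and a lysate represents it fairly. A ratio of pull-down to input could even conceal it, because both signals would rise together. The samples she already has are the right ones.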